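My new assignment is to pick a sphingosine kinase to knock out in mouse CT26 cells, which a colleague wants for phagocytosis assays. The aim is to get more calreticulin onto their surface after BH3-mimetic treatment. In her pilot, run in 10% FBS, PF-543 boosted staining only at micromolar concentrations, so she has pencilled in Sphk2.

I can't choose yet. Serum provides sphingosine-1-phosphate, which may conceal successful SphK1 inhibition by replacing its product. I'll rinse the cells and titrate PF-543 in 5% delipidated FBS beside 5% ordinary FBS, using submaximal mimetics for 20–24 hours. Within each medium, I'll divide the combination signal by the mimetics-only signal. Enhancement at 100 nM after delipidation would point to Sphk1, whose knockout I'd also test in delipidated serum. This masking is unproven, so I'll check whether albumin-bound sphingosine-1-phosphate, restored to our ordinary medium's level, reverses the gain.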